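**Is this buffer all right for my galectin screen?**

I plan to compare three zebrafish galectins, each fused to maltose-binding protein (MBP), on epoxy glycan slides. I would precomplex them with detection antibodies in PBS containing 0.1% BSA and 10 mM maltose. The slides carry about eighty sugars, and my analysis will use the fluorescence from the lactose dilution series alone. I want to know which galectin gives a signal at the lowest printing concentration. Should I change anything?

**Best answer**

Your buffer is fine. Maltose causes trouble in this kind of assay when people read the maltotriose and longer maltodextrin spots. The MBP tag keeps some signal there despite 10 mM maltose, and that can pass for lectin binding. Those screens need 10 mM maltotriose as the competitor.

You are reading only lactose, which MBP does not bind, so leftover tag signal elsewhere on the slide never enters your comparison. Keep the maltose and compare the three dilution series as planned.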